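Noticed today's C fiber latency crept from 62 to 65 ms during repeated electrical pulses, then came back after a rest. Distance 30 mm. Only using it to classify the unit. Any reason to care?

No, that is normal activity-dependent slowing, which C fibers show during repeated stimulation, and recovery after a rest is just what you'd expect. Over 30 mm, your conduction velocity went from 0.48 to 0.46 m/s, both comfortably below the usual mouse C fiber cutoff of about 1 to 1.2 m/s. Use the latency of the first pulse after a rest for classification and carry on.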